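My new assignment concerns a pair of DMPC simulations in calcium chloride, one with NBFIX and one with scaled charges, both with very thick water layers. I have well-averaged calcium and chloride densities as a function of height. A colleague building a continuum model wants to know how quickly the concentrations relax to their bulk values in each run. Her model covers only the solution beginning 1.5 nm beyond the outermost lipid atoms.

Is height enough information here? It fails among the headgroups, where a hydrated ion and a lipid-coordinated ion can share a depth, letting similar profiles conceal very different binding. Her region starts well beyond the lipids, though, so no ion in it can be touching one. Ordinary density profiles are what she needs. I will average the two sides, divide each curve by its plateau value and overlay the tails. Then I will fit their decay lengths and report each run's bulk concentration alongside, since screening depends on ionic strength.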